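Plant cells with an inducible gene for making auxin may form less callus tissue with strong induction than without, suggesting that the gene only inhibits growth. That reading misses a leak: uninduced cells can already express enough to outgrow wild type. Wherever a response is sensitive, a nominally silent process can shape the result.

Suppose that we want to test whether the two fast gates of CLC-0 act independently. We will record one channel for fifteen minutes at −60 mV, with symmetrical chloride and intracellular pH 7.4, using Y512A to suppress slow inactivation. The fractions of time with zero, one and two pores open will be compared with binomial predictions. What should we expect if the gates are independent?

This test has a built-in zero that nobody has measured. Suppression commonly leaves some activity, which then distorts any comparison that assumes none. Y512A corresponds to the uninduced gene, residual inactivation to the leak, and occupancy statistics to the sensitive growth response. Since the slow gate shuts both pores together, it adds time at zero current. Independent fast gates will then appear to cooperate. The plant remedy of comparing with wild type will not help, because wild-type channels inactivate too.

Expect that false coupling, because Y512A inactivates frequently at this voltage and pH. Some slow closures are shorter than 200 ms and pass for long fast closures, so trimming by eye leaves them in. Obtain the fast time constant from the initial straight part of a semilogarithmic cumulative plot of zero-current dwells. Delete all closures longer than five times this, about 50 ms, from both closed time and total time, or record from the far cleaner C212S. Then calculate open probability, Po, and test the occupancies against (1−Po)², 2Po(1−Po) and Po².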